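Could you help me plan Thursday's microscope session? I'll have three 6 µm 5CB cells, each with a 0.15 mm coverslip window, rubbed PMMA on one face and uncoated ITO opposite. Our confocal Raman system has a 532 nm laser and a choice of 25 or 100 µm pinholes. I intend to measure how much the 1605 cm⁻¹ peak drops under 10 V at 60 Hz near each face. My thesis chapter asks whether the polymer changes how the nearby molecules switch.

A quick analysis would show a far bigger drop at the PMMA and wrongly put it all down to anchoring. Most of that contrast is optical, because the voltage also changes how much Raman light reaches your detector.

Set your spectral window to capture 625 cm⁻¹ as well as 1605 cm⁻¹. That matters most, since dividing by the lower band largely removes the false contrast.

Choose the 25 µm pinhole, as the larger one can't separate PMMA from 5CB. Align the polarisation with the rubbing direction, locate the interface, and run repeated depth scans on each cell with the voltage off and on.

For every spectrum, calculate Q = I(1605)/I(625). At each depth, take R = Q_off/Q_on, and estimate its noise from the repeats. Your chapter should say that the reference is insensitive to in-plane polarisation, while its insensitivity to tilt is assumed.

Keep only resolved positions within the 5CB. If their R values agree, write "no difference detected", which is weaker than "equal anchoring". Claim different switching only if they disagree beyond the noise.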